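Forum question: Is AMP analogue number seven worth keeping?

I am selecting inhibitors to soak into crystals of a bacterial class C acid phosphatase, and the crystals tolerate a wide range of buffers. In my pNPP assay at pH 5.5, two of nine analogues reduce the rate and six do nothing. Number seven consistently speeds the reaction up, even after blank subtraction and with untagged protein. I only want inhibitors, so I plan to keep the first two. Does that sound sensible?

Best answer: Keep it for now, along with the six quiet ones. Stimulation suggests an interaction, and a compound that activates at the acidic optimum can become an inhibitor at pH 8. Few examples are known, so check yours. Assay all nine side by side at pH 5.5 and pH 8, with a dose series for number seven, incubating longer where turnover is slow. Quench with NaOH and express each blank-corrected rate relative to vehicle at that same pH. Discard only those that never inhibit, and try soaking the others at their inhibitory pH.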